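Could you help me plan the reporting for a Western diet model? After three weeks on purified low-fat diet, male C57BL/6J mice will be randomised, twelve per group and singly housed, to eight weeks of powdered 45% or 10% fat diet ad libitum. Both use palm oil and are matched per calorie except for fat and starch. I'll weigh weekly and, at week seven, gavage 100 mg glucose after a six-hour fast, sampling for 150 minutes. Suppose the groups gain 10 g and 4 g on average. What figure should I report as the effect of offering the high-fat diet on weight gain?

I'll trace the weight from the food pot to the balance. Powdered diet can be eaten, scattered or carried into bedding, and the two formulations may spill differently. Of the palm oil eaten, some can leave in faeces as calcium soaps, while the absorbed energy is either burned or stored. Those routes would matter if I wanted gain per calorie absorbed. Here, though, the question concerns offering the diet, so palatability, intake, absorption and expenditure are all part of the effect. Matching the other nutrients per calorie doesn't require the mice to eat equal calories.

Next, the balance records gut contents and water along with tissue. Could those distort the comparison? Differences in gut fill would be roughly a few tenths of a gram, small against a 6 g gap, particularly with weighing at a consistent time of day.

Then I consider the week-seven glucose test. A six-hour fast and blood sampling could temporarily remove roughly a gram, while 100 mg of glucose supplies only about 0.4 kcal against a daily intake of roughly 10 to 15 kcal. Both groups undergo the procedure and have about a week to recover, so any remaining difference should be slight. I would simply take that week's weight before fasting.

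The control group's 4 g represents the gain expected over the same period with the same housing and handling, so I would report 6 g of additional weight gain over eight weeks, or about 0.75 g per week on average. I would give both group means, 10 g and 4 g, and the 95% confidence interval for their difference, using the twelve mice per group. I would describe it as the effect of offering a 45% rather than 10% fat diet ad libitum, with palm oil replacing starch, to singly housed male C57BL/6J mice.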